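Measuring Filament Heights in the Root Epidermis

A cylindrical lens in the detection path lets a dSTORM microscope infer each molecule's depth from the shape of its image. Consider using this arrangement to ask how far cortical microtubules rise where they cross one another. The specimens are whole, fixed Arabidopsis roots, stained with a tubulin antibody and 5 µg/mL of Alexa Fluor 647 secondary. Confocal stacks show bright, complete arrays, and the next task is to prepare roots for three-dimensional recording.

The most important preparation is to use far less secondary. Because the wall hinders TIRF, the beam must penetrate the tissue, where it excites dye outside the focal plane. Some dyes are emitting at any moment, so heavy staining produces both haze and overlapping spots. Astigmatism enlarges those spots, and overlap corrupts the shapes that encode depth. Confocal brightness reveals none of this.

Keep the primary near 1 µg/mL, and stain lightly digested, borohydride-treated roots with secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL for three hours at 37°C. Wash, postfix, and record just below the critical angle.

With the cylindrical lens removed, rank the conditions by lateral precision:

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²)

Here s is the spot's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Adopt the concentration with the smallest σ that preserves unbroken filaments, probably 0.04-0.1 µg/mL. Laboratories differ in their success with this range, so verify continuity after replacing the lens, and calibrate axial precision separately.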